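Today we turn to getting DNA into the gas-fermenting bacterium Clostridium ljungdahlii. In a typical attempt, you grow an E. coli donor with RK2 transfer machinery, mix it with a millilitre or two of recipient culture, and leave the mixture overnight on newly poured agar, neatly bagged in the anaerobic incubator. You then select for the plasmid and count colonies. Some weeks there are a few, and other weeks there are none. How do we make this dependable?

Start by getting rid of the water. Conjugation requires sustained contact, and dry agar probably draws liquid away and holds the partners together. Fresh plates and bags work against that, and a few minutes with the lid off is unlikely to help enough.

So age your rich, antibiotic-free 1.5% agar for two weeks, or keep it inverted and unsealed at 37 °C for a day or two. Make it anaerobic before use.

Next, think about numbers. Only a couple of recipients in a million become transconjugants, so pellet about 40 mL of each partner, with the recipient at OD600 0.2–0.3 and the donor at 0.2–0.5. Wash the donor in anaerobic medium and combine everything in roughly 100 µL. Spread it, leave it unbagged and anaerobic at 37 °C for 12–20 hours, and let it dry completely. Then scrape up the cells and embed them in selective low-melting agarose.

The evidence here is narrow, so measure the benefit yourself by splitting one mixture between fresh and dried plates.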